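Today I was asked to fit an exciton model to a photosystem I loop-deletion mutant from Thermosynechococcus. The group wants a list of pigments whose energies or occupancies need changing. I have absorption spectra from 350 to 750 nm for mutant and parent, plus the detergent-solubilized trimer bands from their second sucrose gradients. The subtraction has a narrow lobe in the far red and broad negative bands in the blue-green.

My fit will assign everything I give it to pigments inside the complex, so I first need to know which features belong there. Loose carotenoid can follow trimers through two gradients in unequal amounts. If the parent carried more, I would get negative bands at 350–520 nm and wrongly delete a carotene from the model. One extra carotene per monomer adds roughly 2% of the red maximum, rivaling a single-chlorophyll change.

Would HPLC settle it? No, it pools loose and integral pigment. Replicates could repeat a strain's carryover, and desalting probably won't remove it. I need to see what survives another gentle gradient.

I'll first record aliquots of both bands against matched blanks, at an absorbance near 0.8 at 680 nm. I'll dilute the rest twofold in 30 mM Tricine-NaOH pH 8, 75 mM NaCl and 0.05% dodecyl maltoside, then spin both in parallel through fresh 10–30% sucrose in that buffer, at 240,000 × g for 12 hours in swinging buckets. Harsher detergent is out, since it could strip integral pigments. Then I'll collect both trimer bands and measure as before.

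After baseline correction, each spectrum becomes S(λ) = N × A(λ)/Q, with Q its 550–750 nm area and N its chlorophylls per monomer. I'll use equal counts for a pure shift, while losing one chlorophyll changes the scale by about 1%. I'll overlay mutant minus parent from both stages.

If the blue-green bands vanish and the red lobe holds, they were loose pigment. If they merely shrink, I'll spin again to see whether they level off, since there is little evidence on how many gradients suffice. A changing red lobe would make me suspect damage or free chlorophyll. Only features that keep their shape and size, and exceed the scatter among parent preparations, go into my fit. Any lasting carotenoid difference also needs pigment analysis of the repurified trimers or structural support.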